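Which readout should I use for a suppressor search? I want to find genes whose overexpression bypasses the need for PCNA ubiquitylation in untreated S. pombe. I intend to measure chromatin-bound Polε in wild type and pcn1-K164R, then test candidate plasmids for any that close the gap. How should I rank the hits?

Validate that gap before ranking anything. K164R lowers bound Polε in untreated pombe, but removing the ubiquitin ligase Rad18 doesn't, so rescue wouldn't demonstrate a bypass of ubiquitylation. Reports from different labs are mixed, so test your readout in wild type, K164R, rad18Δ and the double mutant. A defect counts towards Rad18-dependent PCNA ubiquitylation only where the single mutants overlap and the double is no worse than K164R. Try DNA-bound PCNA, which does fall without Rad18. Choose a readout that passes, then rank plasmids by how well they restore it in rad18Δ.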